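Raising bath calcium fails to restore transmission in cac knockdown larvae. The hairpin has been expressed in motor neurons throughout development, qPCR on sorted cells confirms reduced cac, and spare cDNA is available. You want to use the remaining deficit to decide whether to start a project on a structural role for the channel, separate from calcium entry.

Most people first repeat the cac assay and recheck predicted off-targets, but neither shows whether the remaining release machinery is intact. Chronic knockdown of one active-zone gene can substantially deplete others, and cac RNAi can lower Rbp. Run Rbp, unc-13 and Rim on the spare cDNA against matched controls, normalizing to stable references. Treat each as unresolved until its confidence interval shows or excludes meaningful loss, and verify decreases by staining. If a partner is down, the deficit belongs to a combined perturbation. Its contribution is unknown, so restore it and retest before committing to the project.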